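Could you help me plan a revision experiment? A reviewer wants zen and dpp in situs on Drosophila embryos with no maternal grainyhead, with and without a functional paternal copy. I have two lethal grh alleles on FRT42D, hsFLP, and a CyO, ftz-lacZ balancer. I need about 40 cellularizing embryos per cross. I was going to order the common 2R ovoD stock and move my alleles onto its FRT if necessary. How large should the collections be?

Order FRT42D ubi-GFP instead. The common 2R ovoD chromosome does not survive over grh, probably because its transgene interrupts the gene, so changing FRTs would waste your revision time.

Mate hsFLP; FRT42D grh/CyO virgins to the GFP males and give their larvae a one- to two-hour shock at 37°C, two days running. Split the straight-winged virgins between wild-type and heterozygous grh fathers, all without GFP. Under a fluorescence stereoscope, pull out the dark embryos while they are alive. These are your maternal mutants, provided unshocked controls lay essentially only bright eggs.

Size the collections from a pilot, using embryos to screen = target ÷ (dark fraction × fraction recovered at the right stage). If those fractions were 0.05 and 0.25, you would screen 3,200 to get 40. Probe zen and dpp together, and repeat with your second allele.

Do not promise the reviewer genotypes based on ftz-lacZ, whose stripes can disappear without maternal Grh. If well under half the dark embryos from balancer fathers stain, validate another marker or present them as a mixed class.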